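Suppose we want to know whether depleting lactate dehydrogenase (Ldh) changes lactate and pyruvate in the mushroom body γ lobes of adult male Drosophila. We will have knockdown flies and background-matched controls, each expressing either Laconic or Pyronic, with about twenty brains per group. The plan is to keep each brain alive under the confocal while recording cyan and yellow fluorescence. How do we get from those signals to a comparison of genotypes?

Fix the brains briefly in the cold, treating every genotype identically. Live imaging seems necessary only if fixation erases the differences, and in adult male mushroom bodies both sensors still report them afterward. The rest follows from how the signal arises.

1. The ratio depends on the metabolite, so handling must not differ between groups. Dissect all brains in PBS, fix in ice-cold 4% paraformaldehyde for the same time, between 30 and 45 minutes, and mount.

2. Light at 458 nm excites CFP, which passes some energy to YFP by FRET. Collect the donor at 480–500 nm and the acceptor at 525–545 nm simultaneously.

3. Tissue also glows, so collect 595–615 nm at the same time. Each channel then follows the relation: signal = background + a × CFP + b × YFP + c × autofluorescence, where a, b and c are each source's contributions to that channel. Subtract background and solve the three equations by linear unmixing.

4. Dividing one fluorophore by the other largely cancels the amount of sensor. Average R = YFP/CFP over each lobe in one 1 μm slice through its widest part.

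5. Binding reduces FRET in both sensors, so higher R means less metabolite. Using CFP/YFP would reverse that reading. Ldh knockdown raises Laconic R and lowers Pyronic R in γ lobes, indicating less lactate and more pyruvate.

6. A uniform optical artifact would shift all lobes and both sensors alike. Measure the Ldh-poor α lobes too, where neither ratio changes detectably.

7. The lactate could be a resting pool or could form during dissection and early fixation. The genotypes separate either way, but a claim about resting levels needs a matching result in living flies.

For this question, image all four groups fixed and report knockdown R against control R, for each sensor, as a relative difference in fixed tissue.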